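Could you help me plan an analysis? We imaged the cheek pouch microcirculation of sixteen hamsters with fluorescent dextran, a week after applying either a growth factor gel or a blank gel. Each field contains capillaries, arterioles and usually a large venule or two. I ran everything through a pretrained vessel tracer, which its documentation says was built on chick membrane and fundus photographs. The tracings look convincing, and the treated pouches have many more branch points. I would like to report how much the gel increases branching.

Before calculating an effect, zoom in on those large venules. On unfamiliar fluorescence images, a tracer like yours can draw one thick vessel as a network and mark a single fork repeatedly. The short false links add many junctions but little length, so counts can reach about ten times a hand count while lengths agree and tracings look convincing. If your gel widens venules, that alone could resemble extra branching.

Here is what I would do.

1. Decide whether capillaries count, and hold both software and rater to that definition.
2. Take pilot images from both gels, covering the range of diameters. Select regions around the widest vessels, plus a region of fine ones.
3. Have one person mark all these regions before seeing the tracings, since people differ in what they include.
4. Follow each venule's tracing at high zoom. It should have one centerline, with junctions only where real branches leave. Any loop, parallel track or cross-link inside the lumen is false. Spend most of your effort here.
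5. Confirm that each real fork has one marker, then look for traced artifacts and missed branches. Keep separate totals for false internal junctions, duplicates, artifacts and misses.
6. For identical regions, calculate automated/manual and plot manual minus automated against their mean, once for branches and once for length. A downward trend means the excess grows with the count, so subtracting a constant will fail.

A ratio that is stable across both gels may still permit a relative comparison. If false junctions are common or differ between gels, trace by hand at roughly twelve minutes per image, retrain the model, or use length after validating it.

The evidence for this failure is limited and comes from skinfold chambers. Your pilot will show whether it affects cheek pouches, so please don't simply divide by ten.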